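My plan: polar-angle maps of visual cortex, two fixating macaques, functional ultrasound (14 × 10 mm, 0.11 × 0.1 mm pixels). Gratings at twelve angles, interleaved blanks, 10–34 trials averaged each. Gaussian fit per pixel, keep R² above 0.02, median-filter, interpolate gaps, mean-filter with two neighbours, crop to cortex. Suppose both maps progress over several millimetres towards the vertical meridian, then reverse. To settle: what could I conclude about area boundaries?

Each grating drives a strip of cortex, whose activity becomes a blood-volume change. Some of that change spreads along vessels, and the beam averages it across the slice thickness. Both steps mix neighbouring angle preferences, probably over a few hundred micrometres to a millimetre. That rounds off a turning point but is unlikely to create one with flanks several millimetres long. Trial averaging then keeps the stimulus-locked part, and the Gaussian fit reduces it to one preferred angle, discarding amplitude and tuning width.

The R² cutoff of 0.02 will admit noisy pixels, so could filtering and filling manufacture order? The median filter discards outliers, interpolation copies neighbours into gaps, and the mean filter blends over roughly half a millimetre. Noise treated this way becomes small patches with unrelated preferences. To produce your pattern, interpolation would have to bridge millimetres between sparse survivors, and do so similarly in two animals. That is unlikely with such a permissive threshold, and a look at the unfiltered map will show whether the turn lies in a gap.

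Cropping finally leaves a slice through folded cortex. A plane that cuts a curved map, or a path that jumps across a sulcus, can show a reversal within one area. However, such a turn has no particular reason to occur at the vertical meridian in both monkeys. Follow the grey-matter ribbon on the vascular image, and check that the turn is not simply where the cortex doubles back.

You could reasonably conclude that the reversal marks a boundary between adjacent, mirror-image visual field maps. If the progression starts in V1, this is the V1/V2 border, probably located to roughly a millimetre. Anatomy supplies the name, because the anterior border of V3 also represents the vertical meridian, whereas V2/V3 follows the horizontal meridian. The conclusion applies where your plane crosses the border, and tracing its course would take further planes.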